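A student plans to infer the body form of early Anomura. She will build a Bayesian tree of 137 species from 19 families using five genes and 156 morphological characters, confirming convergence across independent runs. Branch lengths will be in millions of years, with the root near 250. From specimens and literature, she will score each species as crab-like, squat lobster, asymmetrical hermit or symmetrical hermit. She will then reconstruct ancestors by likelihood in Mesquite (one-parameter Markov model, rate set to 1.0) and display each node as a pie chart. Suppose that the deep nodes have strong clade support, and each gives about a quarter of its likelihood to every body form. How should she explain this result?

The key detail is the rate fixed at 1.0 on a tree measured in millions of years. This assumes roughly one or more changes of body form per million years, or hundreds along each path from root to tip. Yet whole families share a body form, so the real rate must be far lower.

At the assumed rate, the model loses nearly all memory of a starting state within a few million years. The deep nodes lie many tens of millions of years from any living species, so each returns the equilibrium value of one quarter per state, however the tips are scored. Strong clade support cannot help, because it concerns only the branching pattern.

She should therefore explain the even pies as an artefact of the rate setting that says nothing about early anomurans. She should rerun the reconstruction with the rate estimated from the data, then check sensitivity to unequal transition rates and alternative posterior trees. Only ambiguity that survives those steps should be reported as uncertainty about the ancestors.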